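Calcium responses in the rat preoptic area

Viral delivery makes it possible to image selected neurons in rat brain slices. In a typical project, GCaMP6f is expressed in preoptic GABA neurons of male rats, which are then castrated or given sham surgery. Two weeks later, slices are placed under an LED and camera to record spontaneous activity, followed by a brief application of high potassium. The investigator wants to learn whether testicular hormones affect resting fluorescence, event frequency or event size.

It is convenient to set up the microscope on a sham slice and leave it alone, but hormonal state can change resting brightness. Mouse arcuate kisspeptin neurons can be severalfold brighter after gonadectomy, despite a constitutive promoter, apparently unchanged indicator protein and no rise in event frequency. Settings that suit controls may then saturate the camera during stimulation, while settings that suit the brighter tissue may lose control signals in noise. Evidence for this is limited to one laboratory and one mouse reporter line, so in rat preoptic neurons you should test for a difference without presuming it.

1. Apply high potassium to pilot slices from both groups, and check whether any cell reaches the camera's maximum.
2. Begin each experimental slice with an image at one shared, nonsaturating setting. Subtract background and compare fluorescence between events, using a model that nests cells within slices and rats.
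3. Keep one setting for recording if it suits both groups. Otherwise, leave exposure and gain fixed and vary the LED until baseline histograms agree. Initially, place the 90th percentile of pixel intensity below about 30% of the camera's range.
4. Log every setting and measure the delivered power. Matching conceals the original brightness difference, which you can estimate from (fluorescence − camera offset)/(power × exposure).
5. Convert traces to ΔF/F0 = (F − F0)/F0, with F0 as resting fluorescence, and set event thresholds relative to each cell's noise. Remember that the same absolute rise looks smaller against a higher F0.
6. Confirm that peaks remain unsaturated and that adjusted baselines and bleaching are similar between groups.

If one group proves brighter, measure indicator protein before blaming expression, which can vary with viral delivery. A claim of higher resting calcium requires a calibrated ratiometric or lifetime measurement.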